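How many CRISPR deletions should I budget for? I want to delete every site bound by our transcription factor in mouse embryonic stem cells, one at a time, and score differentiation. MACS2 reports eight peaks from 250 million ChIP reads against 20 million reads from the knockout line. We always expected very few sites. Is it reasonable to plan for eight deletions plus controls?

Scaling a much deeper ChIP inside MACS2 is not equivalent to subsampling it, and can leave about half the sites uncalled. Before budgeting, draw five random subsets of 25 million reads and call each against the knockout at q = 0.05. Evidence for this loss is narrow, so see whether they consistently exceed your eight. Then test completeness: rerun them with `-p 0.001 --scale-to large --nomodel --extsize L` (L is fragment length), keeping peaks that consistently pass pairwise irreproducible discovery rate analysis at 0.01. If both lists agree, budget for those sites, pending ChIP-qPCR.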